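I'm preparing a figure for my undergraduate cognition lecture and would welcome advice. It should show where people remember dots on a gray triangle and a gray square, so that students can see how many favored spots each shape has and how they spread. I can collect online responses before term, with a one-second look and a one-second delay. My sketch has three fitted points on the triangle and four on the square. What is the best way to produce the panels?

Draw each panel as a density map from serial reproduction. Your three and four points would show students the numbers you gave the model. When recalled dots travel from person to person on such shapes, they pile up in graded patches toward edges and vertices, more numerous than the classic prototypes. Moving your points to the corners would still leave their number untested.

For each shape, launch about 500 chains from uniformly random locations. Keep your timing, and reposition the shape randomly on screen for the answer. Feed every answer to someone new to that chain, for about 20 generations, and make sure the pattern has stabilized. Then blur the final locations with a Gaussian kernel of width 0.025 of image size and plot them as heat maps over the outlines.

Point out the patches' positions, strengths and elongation. The visible peak count depends on smoothing and sample size, so avoid presenting it as the true number. Put the two maps on your slide, with kernel width, viewing time and delay in the caption.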